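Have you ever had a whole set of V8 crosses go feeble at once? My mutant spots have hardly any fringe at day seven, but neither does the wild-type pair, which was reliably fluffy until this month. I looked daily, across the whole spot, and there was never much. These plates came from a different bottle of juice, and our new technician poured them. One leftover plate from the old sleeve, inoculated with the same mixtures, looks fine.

This is almost certainly the new plates, and it's a familiar problem with V8. The same mixtures work on the old plate, which largely clears your strains and incubator. Don't score the mutants from this batch.

The juice and the pourer changed together, so I'd consider these in order:

- The pH may be wrong. V8 is acidic, and a missed adjustment or a different version of the recipe is easy to overlook. Compare old and new agar with a surface electrode or pH strips. If these are Cryptococcus crosses, pH 7 is usual for JEC20/JEC21 and pH 5 for H99/KN99.
- The juice may differ. Check that it's original V8, rather than low-sodium or another variety. Lots also vary, so try a fresh bottle from another one.
- An unwritten step may have been lost. Have the previous pourer make a batch alongside your technician, comparing how they shake or clarify the juice, when they adjust the pH and how long they autoclave. A common Cryptococcus recipe is 50 ml juice, 0.5 g monobasic potassium phosphate and 40 g agar per litre, with the pH adjusted before autoclaving.
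- The plates may be too wet. Fresh plates often support poorer mating than older, drier ones, so leave a few unbagged for two or three days, and let the spots dry fully.

The quickest way to separate these is to have both people pour a small batch from the suspect juice and from a new lot. Dry them equally, spot the wild-type pair and incubate unsealed in the dark at room temperature, alongside a dried plate from the failed batch. Within three to five days you should see whether failure follows the juice, the preparation or the moisture.

If none works, Murashige and Skoog agar is a good defined fallback for Cryptococcus, provided you rerun the controls on it. Once you find a good juice lot, freeze single-batch aliquots, and test each new pour before the old sleeve runs out.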